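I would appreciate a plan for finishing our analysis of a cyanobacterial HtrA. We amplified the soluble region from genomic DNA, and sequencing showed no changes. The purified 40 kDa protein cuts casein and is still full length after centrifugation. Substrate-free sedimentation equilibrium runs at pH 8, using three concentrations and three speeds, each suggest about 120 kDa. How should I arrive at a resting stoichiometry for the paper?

Fit all the runs globally to a single species, check that the residuals show no trend, and divide the fitted mass by 40 kDa. If it stays near 120 kDa, report a trimer for the soluble region at pH 8 over your concentration range.

I would request another construct if you had disabled the catalytic serine, because an alanine there can shift the oligomeric state. Your clone carries no changes and yields intact, working protease, so that concern does not apply. Go ahead and write it up.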